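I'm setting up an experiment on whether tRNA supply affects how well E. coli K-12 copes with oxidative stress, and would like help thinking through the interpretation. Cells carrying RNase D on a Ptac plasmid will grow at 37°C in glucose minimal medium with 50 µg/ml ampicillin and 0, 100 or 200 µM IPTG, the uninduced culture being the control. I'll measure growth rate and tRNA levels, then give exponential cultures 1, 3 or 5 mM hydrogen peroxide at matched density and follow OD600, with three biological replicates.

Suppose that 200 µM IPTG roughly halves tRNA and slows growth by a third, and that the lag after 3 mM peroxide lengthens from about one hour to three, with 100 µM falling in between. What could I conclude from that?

Let's draw the chain: more RNase D, less tRNA, slower translation, and so later production of the enzymes that clear peroxide and repair damage. The intermediate result at 100 µM fits, but burden would also rise with IPTG, so we should ask whether any overproduced protein could do this.

For burden alone to cut growth by a third, we'd need very roughly 15% of cell protein to be RNase D. A strong plasmid can reach that, but we already have halved tRNA to explain the slowdown. Burden would also have to triple the lag, whereas diverting that much synthesis should delay defences far more modestly.

Could slow growth itself stretch the lag? Growing at two-thirds the rate turns one hour into about an hour and a half, well short of three. Slower-growing E. coli also tend to tolerate peroxide better, and matching density keeps the dose per unit biomass similar.

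So we can reasonably conclude that RNase D induction delays recovery in a graded way, most likely by reducing tRNA supply. A catalytically inactive RNase D expressed at the same level would firm up that attribution. We should call the effect delayed regrowth, since OD600 doesn't distinguish longer arrest from more killing.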